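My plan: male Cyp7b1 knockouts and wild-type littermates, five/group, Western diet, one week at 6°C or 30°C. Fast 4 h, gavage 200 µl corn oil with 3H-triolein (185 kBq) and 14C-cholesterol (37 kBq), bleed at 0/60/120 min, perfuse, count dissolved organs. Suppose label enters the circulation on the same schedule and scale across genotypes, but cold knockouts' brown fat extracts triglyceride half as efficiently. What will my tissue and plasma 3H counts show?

The 3H label follows fatty acids from triolein into chylomicrons and then into tissues, mainly through lipoprotein lipase. Plasma counts reflect entry minus removal. Since entry is the same across genotypes, a plasma difference reflects clearance, and perfusion keeps blood label from inflating the organ counts.

After a week at 6°C, brown fat is a major triglyceride sink, so halving its extraction efficiency should noticeably slow total clearance. Label that it misses stays in circulation, where it is offered again to every tissue, including brown fat itself.

As a rough illustration, if brown fat normally provides 30–50% of clearance in the cold, halving its efficiency lowers total clearance by 15–25%. Near steady state, plasma label would be about 1.2–1.3 times the wild-type level, and brown fat uptake about 60–67% of it. Earlier in absorption, the plasma gap would be smaller and brown fat uptake closer to half. At 30°C, brown fat takes up much less, and nothing in the premise predicts a genotype difference.

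Expect cold knockouts to have clearly lower brown fat 3H, roughly half to two-thirds of that in cold wild types. Plasma 3H will start at background in both and run modestly higher in knockouts at 60 and 120 minutes, although five mice per group may not resolve that gap. Liver, heart, muscle and white fat counts should be similar or slightly higher, and the two warm groups should look alike.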